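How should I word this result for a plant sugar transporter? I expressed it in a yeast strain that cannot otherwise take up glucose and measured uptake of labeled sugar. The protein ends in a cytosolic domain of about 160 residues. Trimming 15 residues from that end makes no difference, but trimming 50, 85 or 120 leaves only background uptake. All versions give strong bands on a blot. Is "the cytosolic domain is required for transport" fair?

Not yet, because you have never assayed the transporter without that domain. Even your shortest protein carries about 40 residues of it. A leftover piece of a fold can misfold, divert the protein from the membrane or obstruct the part that does the work. All three failures could share that cause, and strong bands say nothing about folding. Uptake may reappear when you cut further.

Use a structure prediction and an alignment to find where the domain begins. Make about three constructs ending between the last membrane helix and that boundary, keeping the helix and its flanking residues intact. Assay them beside full-length protein and empty vector, including any that look poorly localized. Express uptake as 100 × (construct − vector)/(full length − vector), plot it against endpoint, and confirm any rebound in independent transformants.

If uptake returns, even weakly, the domain is dispensable for transport in yeast, and you should report the reduction. If all complete deletions accumulate but fail, a requirement is better supported, especially if they fold and reach the surface. Until then, write "these truncations abolish uptake."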